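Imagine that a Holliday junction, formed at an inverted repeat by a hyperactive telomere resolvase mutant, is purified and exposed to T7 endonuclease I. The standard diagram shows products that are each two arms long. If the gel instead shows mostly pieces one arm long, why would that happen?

Real junctions of this kind can give that pattern. The nuclease probably cuts all four strands. Symmetry may encourage this, although overdigestion after normal resolution could leave identical pieces. An asymmetric centre is no reliable protection, as the same site can give either outcome for reasons still unknown.

Calculate both the individual arm lengths and their pairwise sums. Then check that arms are absent from undigested junction and from nuclease-treated linear substrate, and that the mutant does not resolve telomeres normally. With those sources excluded, retain the junction assignment.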